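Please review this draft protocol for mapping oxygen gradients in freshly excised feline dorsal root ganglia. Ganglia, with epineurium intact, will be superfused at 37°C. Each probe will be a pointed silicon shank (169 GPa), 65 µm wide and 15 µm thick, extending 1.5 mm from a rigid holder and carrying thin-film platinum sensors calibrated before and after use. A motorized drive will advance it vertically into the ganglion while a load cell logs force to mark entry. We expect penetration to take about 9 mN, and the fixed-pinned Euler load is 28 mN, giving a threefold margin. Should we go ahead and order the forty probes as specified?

I'll check the arithmetic first. The weak-axis second moment is 65 × 15³/12, or about 18,300 µm⁴, giving a bending stiffness of 3.1 × 10⁻⁹ N·m². At 1.5 mm, the fixed-pinned Euler load is indeed 28 mN. Direct compression at 9 mN is only about 9 MPa, far below silicon's strength, and thin platinum films will barely change the stiffness.

But 28 mN assumes that the tip cannot move sideways. If it can, the shank approaches the fixed-free case and buckles at about 3.4 mN, well below the expected penetration force. The rigid holder secures only the base, so the margin depends on what holds the tip before puncture.

The lateral stiffness needed is on the order of load divided by length, 9 mN over 1.5 mm, or 6 N/m. If I guess a tissue modulus of 10 to 100 kPa and a contact about 100 µm across, I get roughly 1 to 10 N/m. That is marginal even if the point catches and the ganglion is perfectly anchored. Here the point meets a wet, curved, tough capsule on a small body that can shift or roll. A dimple may give some restraint, but I can't count on a pin just when the force peaks. The load cell won't prevent buckling, and a slip or fracture could even produce a force drop resembling entry.

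I would therefore size the shank for a free tip. Shortening it to 0.5 mm gives about 30 mN but sacrifices most of the mapping depth. Doubling the thickness to 30 µm gives about 27 mN at full length, though it displaces more tissue and may raise the penetration force.

I wouldn't order forty as specified, because buckling before entry is a substantial risk. I'd order a few at 30 µm, measure their entry force in ganglia with intact epineurium, and buy the rest once that force proves comfortably below 27 mN.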